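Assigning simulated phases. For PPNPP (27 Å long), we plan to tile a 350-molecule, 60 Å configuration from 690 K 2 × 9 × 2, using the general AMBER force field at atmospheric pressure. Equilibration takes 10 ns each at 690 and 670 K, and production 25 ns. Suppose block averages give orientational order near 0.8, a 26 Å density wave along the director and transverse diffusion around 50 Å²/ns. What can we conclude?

The tiled system contains 12,600 molecules in a box of roughly 120 × 540 × 120 Å. Orientational order near 0.8 means strong alignment, and a density wave along the director adds the layering that a nematic lacks. Its 26 Å period is close to the 27 Å molecular length, as expected for single layers of essentially upright molecules.

The system starts as 36 identical copies, so could the layering be an unrelaxed imprint of the tiling? That would require the molecules to retain much of their starting arrangement. At 50 Å²/ns, the root-mean-square transverse displacement, √(4Dt), is roughly 45 Å in 10 ns and 60 Å over the full equilibration. That is more than ten neighbour spacings, ample for local packing to be renewed many times and for the copies to diverge. The 120 Å and longer box dimensions also allow periods that the original tile did not, and a further 25 ns of motion underlies the block averages. Residual copying is therefore unlikely to alter the assignment.

The same rapid diffusion shows that the layers are liquid internally, which excludes a crystal or glass. Having the density wave along the director argues against a tilted smectic C.

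We can assign the simulated PPNPP at 670 K and atmospheric pressure to a **smectic A phase**, with fluid monomolecular layers about 26 Å apart.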